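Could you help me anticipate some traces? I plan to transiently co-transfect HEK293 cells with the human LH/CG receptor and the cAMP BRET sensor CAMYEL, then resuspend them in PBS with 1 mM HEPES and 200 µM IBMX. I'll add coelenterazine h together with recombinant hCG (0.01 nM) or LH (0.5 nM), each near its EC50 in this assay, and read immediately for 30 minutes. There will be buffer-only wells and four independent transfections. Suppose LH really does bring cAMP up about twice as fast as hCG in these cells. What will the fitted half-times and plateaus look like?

Fitting a rise to a plateau works best for a reporter that responds quickly and remains within its range, in cells where production and removal reach a balance. CAMYEL responds in seconds, comfortably faster than hormone-driven accumulation over minutes. Its ratiometric signal also largely cancels the changing brightness after coelenterazine addition.

Range deserves more thought, because HEK293 cells overexpressing the receptor and treated with IBMX can make enough cAMP to saturate the sensor. Clipping would produce early, equal plateaus and shorten the apparent half-times. However, both doses are near their EC50 in this same assay, so the signals should reach only about half of the available hormone response. Some curvature in the sensor response is likely, but it should affect the two similarly and is unlikely to erase a twofold difference.

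A true plateau also requires cAMP removal. IBMX at 200 µM slows hydrolysis without abolishing it, and export and desensitisation continue. The traces should therefore bend over, although hCG may still be creeping upward at 30 minutes, making its fitted plateau less precise.

After buffer subtraction, both traces should rise towards similar plateaus, roughly half the maximal hormone response, with LH's fitted half-time about half that of hCG. Purely as an illustration, 4 minutes for LH would correspond to about 8 for hCG. The similar heights follow from choosing equally effective doses. The speed difference applies to these concentrations, since LH is present at fifty times the molarity and may occupy receptors sooner for that reason.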